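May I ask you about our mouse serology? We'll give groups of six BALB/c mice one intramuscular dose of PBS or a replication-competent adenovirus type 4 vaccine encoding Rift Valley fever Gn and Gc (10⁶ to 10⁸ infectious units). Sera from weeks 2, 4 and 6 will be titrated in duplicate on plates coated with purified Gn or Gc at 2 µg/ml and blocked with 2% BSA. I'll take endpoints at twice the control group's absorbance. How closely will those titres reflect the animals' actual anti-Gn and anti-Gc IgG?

Vaccinated mice differ from PBS controls in having received adenovirus as well as Gn and Gc, so any binding caused by the carrier would not cancel in the cutoff. However, the plates carry purified glycoproteins unrelated to adenoviral capsid proteins, leaving anti-vector antibodies little to bind. Human adenovirus 4 also replicates poorly in mice, and nonspecific B-cell activation should be modest and fading by these bleeds. To distort an endpoint, it would have to contribute appreciably at dilutions of hundreds or thousands, which is unlikely.

A second difference is exposure to residual bovine albumin or producer-cell protein in the vaccine. Antibodies to these could bind the BSA block or impurities in the coating antigen. This could matter with crude lysate, but one dose of a normally purified vector supplies little, and BSA in the serum diluent absorbs anti-BSA antibody. High-dose sera on blocked, uncoated wells would readily reveal binding to the block.

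The titres should therefore track actual anti-Gn and anti-Gc IgG well, to roughly one dilution step, assuming an IgG-specific conjugate. Trends with dose and time should be real, and PBS sera are an adequate baseline, with only barely positive results at the lowest dilution being ambiguous. The values are relative measures of binding, influenced by affinity and coating, so they do not give absolute concentrations, neutralising activity or an exact ratio of anti-Gn to anti-Gc antibody.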